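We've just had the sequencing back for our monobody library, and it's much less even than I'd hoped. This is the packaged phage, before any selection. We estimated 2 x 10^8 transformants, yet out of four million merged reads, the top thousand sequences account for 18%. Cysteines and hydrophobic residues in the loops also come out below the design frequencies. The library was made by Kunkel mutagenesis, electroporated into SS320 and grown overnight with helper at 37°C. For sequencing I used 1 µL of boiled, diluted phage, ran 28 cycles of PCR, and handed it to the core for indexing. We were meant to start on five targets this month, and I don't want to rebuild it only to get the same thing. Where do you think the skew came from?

My best bet is growth and packaging bias during the 37°C overnight. Clones that burden cells least take over, and cysteine-rich or hydrophobic loops tend to fare poorly. Leftover Kunkel template could add to that, as could a sequencing bottleneck if your dilution left few genomes.

Look at the top thousand first. Parental or partly mutated loops implicate the mutagenesis, while frameshifts and deletions suggest a growth advantage. Then sequence two independent PCRs, each from at least 10^9 phage with 12 to 15 cycles, alongside any leftover Kunkel product. If the skew vanishes or the leaders differ, it was the sequencing prep. If the same clones dominate only in phage, it was propagation. Residue bias already present in the Kunkel product points to oligo synthesis or annealing.

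I wouldn't rebuild yet. If the other 82% of reads are mostly in-frame singletons, start your five targets and judge hits by enrichment over the starting library. Having fewer cysteines and hydrophobic residues is little loss.

If you do rebuild, use a template with stops and a restriction site in each loop so you can digest away parental DNA. Recover without helper on 2% glucose plates at 30°C, freeze stocks, then package at 30°C without glucose. Save DNA at each stage so any skew can be traced.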